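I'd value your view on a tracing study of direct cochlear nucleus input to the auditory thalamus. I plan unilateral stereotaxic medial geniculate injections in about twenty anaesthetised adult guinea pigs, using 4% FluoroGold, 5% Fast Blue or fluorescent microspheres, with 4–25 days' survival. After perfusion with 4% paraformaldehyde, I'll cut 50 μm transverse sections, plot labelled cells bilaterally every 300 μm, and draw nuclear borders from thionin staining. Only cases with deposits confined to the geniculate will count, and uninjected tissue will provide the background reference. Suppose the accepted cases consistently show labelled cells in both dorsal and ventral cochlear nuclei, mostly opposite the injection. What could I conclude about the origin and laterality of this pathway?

Let's follow the tracer from the deposit to the plotted cell. At the injection, it can enter terminals, spread into neighbouring tissue or enter damaged passing axons. Spread towards the inferior colliculus would matter most, because that receives a heavy crossed projection from both cochlear nuclei. But we accept only deposits confined to the geniculate, and no major cochlear nucleus tract runs through it to another target. Hidden uptake would have to recur across the accepted cases to explain our result. That is unlikely, especially where microspheres, which barely diffuse, give the same pattern.

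Next, the tracer travels back to cell bodies. Could it escape from labelled collicular neurons and enter their cochlear nucleus inputs, making a two-step route look direct? We would need substantial transfer across synapses, whereas these tracers are well retained over the planned survival times. Consistent labelling across different tracers and survivals leaves that explanation little room.

Finally, we cut and count, and here we leave cells behind. Plotting a 50 μm section every 300 μm samples one section in six, and small deposits or short survivals will label only part of the projection. This lowers our totals and could hide a very sparse group. However, both sides are sampled alike within each animal, so it would not create a consistent contralateral majority. The thionin borders then let us assign the cells we do see to the dorsal or ventral nucleus.

We can conclude that neurons in both the dorsal and ventral cochlear nuclei project directly to the medial geniculate body in the guinea pig, and that the pathway is predominantly crossed, with a smaller ipsilateral component. The counts describe the distribution of labelled cells rather than the pathway's full size or strength, and they leave open whether the same axons also branch to the inferior colliculus.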